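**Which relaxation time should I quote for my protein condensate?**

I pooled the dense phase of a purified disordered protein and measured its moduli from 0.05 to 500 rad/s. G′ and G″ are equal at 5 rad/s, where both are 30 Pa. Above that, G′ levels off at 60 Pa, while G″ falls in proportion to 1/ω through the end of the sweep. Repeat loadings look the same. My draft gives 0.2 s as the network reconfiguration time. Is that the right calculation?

**Best answer**

These curves arise because a condensate stores stress when deformed faster than it can relax, and flows when deformed more slowly. Each relaxation mode adds a step to G′ and a hump to G″.

Some condensates have a fast conformational mode as well as the slow network mode. If the fast one has over roughly a quarter of the slow one's viscosity, the inverse crossover can land near the fast time. You would then fit both moduli to two Maxwell components and quote the slower time.

Your high-frequency data show that this is not happening. G′ plateaus at twice its crossing value, and G″ declines as 1/ω, just as a single Maxwell mode predicts. A substantial faster mode would add a shoulder, another hump, or an upturn to G″.

Your calculation therefore stands, with τ = 1/ωx = 1/(5 rad/s) = 0.2 s. Read the crossing from each loading, invert it, and quote the mean with its spread.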